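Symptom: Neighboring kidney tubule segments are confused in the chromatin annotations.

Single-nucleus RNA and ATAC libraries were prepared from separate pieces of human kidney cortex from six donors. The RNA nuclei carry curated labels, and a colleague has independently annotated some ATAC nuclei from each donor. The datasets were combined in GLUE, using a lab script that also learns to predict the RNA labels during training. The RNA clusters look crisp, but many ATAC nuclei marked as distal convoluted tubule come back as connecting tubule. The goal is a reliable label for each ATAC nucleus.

Suspect the label-prediction term first. Training a joint embedding to classify RNA cells usually brings no improvement in ATAC labeling. GLUE tends to get worse, even for types present in both assays. The term may organize the space around RNA differences that chromatin does not follow, although that explanation is untested. Crisp RNA clusters cannot settle the matter.

Work through these actions in order.

1. Switch the term off. In total loss = original loss + λ × RNA cross-entropy, set λ = 0. Retrain from counts, with peaks and the peak–gene guidance graph.
2. Fit a 30-nearest-neighbor classifier to the finished RNA coordinates, and apply it to the ATAC coordinates. Treat this as the default annotation.
3. Rerun the supervised version with the same readout and the same set of seeds, so that only λ differs.
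4. Score the independently annotated ATAC nuclei. For each shared type, divide correct calls by the number of nuclei of that type, and average these recalls to obtain balanced accuracy.
5. Select λ on three donors and evaluate it on the other three. Restore supervision only if its advantage exceeds the variation between runs. Expect λ = 0 to win, although a particular tissue can be an exception.

If the confusion persists, examine the data. Remove types found in only one assay and rerun, then also match type proportions. These checks need ATAC labels, so they serve only as diagnostics. Next, correlate each type's mean expression with its ATAC gene activity across 2,000 variable genes. Types with weak agreement tend to have lower recall.

Good paired kidney data may help through Bridge or GLUE's paired mode, but expect little advantage at roughly a thousand ATAC features per cell or fewer. Do not strip supervision from every tool by reflex, since scDML can benefit and scJoint is designed around it.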